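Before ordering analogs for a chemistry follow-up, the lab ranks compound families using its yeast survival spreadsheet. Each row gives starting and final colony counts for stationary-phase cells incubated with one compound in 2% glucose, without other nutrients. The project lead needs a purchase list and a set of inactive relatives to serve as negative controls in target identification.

1. Treat every "inactive" label as provisional. At 2% (110 mM), glucose can obscure thousandfold protection, so you could discard a good family or choose an active compound as a negative control.
2. Measure untreated survival at 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose under identical conditions. Expect killing to level off around 10 mM, although that value is established in only one background. Make sure the flattening is not the plating limit.
3. Rescreen at the first plateau dose and at 110 mM, because equal killing does not imply equal sensitivity to rescue.
4. Where solubility allows, use compounds at 1, 10 and 110 mM, since some protect only when concentrated. Run glucose-free controls, without rejecting compounds solely for toxicity there.
5. Score each dose as log10(treated survival / untreated survival), where survival is final count over starting count. Compare scores with confidence intervals to identify dose dependence.
6. Assay leftover glucose to exclude exhaustion, and corroborate hits with reactive oxygen and propidium iodide staining at one hour.
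7. Rank purchases by low-dose protection. Choose negative controls whose intervals exclude useful protection at both doses.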